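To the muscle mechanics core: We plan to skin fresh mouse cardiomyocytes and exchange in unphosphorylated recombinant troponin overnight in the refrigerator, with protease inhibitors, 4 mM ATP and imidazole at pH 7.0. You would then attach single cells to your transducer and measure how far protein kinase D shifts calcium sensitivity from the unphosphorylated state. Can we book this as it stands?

Please allow time for one more step. Your material spends a night with its own enzymes, and unless something stops them, enzymes go on turning starting material into product. Histologists meet this when unfixed brain digests itself during a long, warm staining soak, leaving fewer neurons to see.

Chilling helps them, but may not suffice for you. Rat trabeculae exchanged overnight with ATP at 4 °C can carry about 0.9 mol phosphate per mol troponin I, probably because retained kinases modify the incoming protein. We suspect the same of your cells, which would shrink your measured shift.

Check an exchanged batch on a Phos-tag blot, which separates the phosphorylated forms. Unless phosphorylation is already low, dephosphorylate after exchange, just before we record. Wash out ATP and EGTA, then give lambda phosphatase at 3,000 units/mL with 1 mM MnCl₂ for an hour at room temperature, aiming below 0.1 mol/mol. We will rinse in relaxing solution and take the baseline straight away.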